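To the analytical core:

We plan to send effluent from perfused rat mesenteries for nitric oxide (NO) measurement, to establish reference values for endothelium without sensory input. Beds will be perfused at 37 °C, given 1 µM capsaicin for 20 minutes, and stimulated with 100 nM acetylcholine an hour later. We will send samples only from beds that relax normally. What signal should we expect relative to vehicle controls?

Thank you for the details. Your design treats a drugged preparation as the normal one minus a single part. That fails whenever the drug's effects spread to a connected process, because you end up describing something the treatment created. Cell biologists meet this with bafilomycin: used to stop lysosomal digestion, it probably also stalls some proteins in the Golgi, obscuring where they normally go.

In your beds, the effects spread from nerves to endothelium. Expect very little evoked NO, which you might mistake for an assay failure or for proof that endothelium needs ongoing sensory input.

CGRP, a peptide released by capsaicin, reduces acetylcholine-evoked NO by 15 minutes and nearly abolishes it by 60. Your selection rule won't catch this, since prostanoids take over and total relaxation stays normal.

Please add beds given 300 nM CGRP(8–37), its antagonist, from 15 minutes before and throughout capsaicin. This protects NO production, but you must verify desensitization and antagonist washout. Also check NO-dependent relaxation in companion beds, giving acetylcholine under 10 µM indomethacin and 70 mM KCl. Include vehicle beds sampled at the same times.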